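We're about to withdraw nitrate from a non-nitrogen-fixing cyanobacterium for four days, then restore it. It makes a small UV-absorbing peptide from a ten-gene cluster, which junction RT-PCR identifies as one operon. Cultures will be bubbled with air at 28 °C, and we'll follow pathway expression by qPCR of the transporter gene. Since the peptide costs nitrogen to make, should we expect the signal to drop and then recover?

You're predicting the behaviour of a whole process, but observing just one of its steps. The two need not match, even when the genes are physically joined. Junction products show that some RNA spans neighbouring genes. They leave room for internal start sites, early stops and unequal stability, any of which might let abundances change independently.

So I wouldn't promise a drop. In a nitrogen-starved cyanobacterium, backbone-synthesis transcripts and product can fall while tailoring and transport transcripts rise and others show no change. Your transporter could therefore suggest activation just as the cells are making less peptide. The evidence is narrow and the shifts modest, so I can't forecast the direction in your strain.

Whatever the transporter does, read it as that gene's response, since operon membership doesn't qualify it to report for the other nine. Give each gene its own amplicon. Harvest starved and fed cultures at one fixed time daily, continuing through recovery, and measure peptide per cell and bleaching in those samples. Allow about a day for physiology to catch up with RNA. Keep the ten curves separate, and report which ones accompany the peptide.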